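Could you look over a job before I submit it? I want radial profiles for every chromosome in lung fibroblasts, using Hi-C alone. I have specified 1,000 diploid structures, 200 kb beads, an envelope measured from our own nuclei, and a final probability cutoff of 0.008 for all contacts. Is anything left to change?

People usually query nuclear shape first, but you have measured yours. What catches my eye is one limit applied to two very different kinds of data. A limit that suits the familiar kind can silently eliminate the other. Protein searches do this when they allow only two uncut sites per peptide and so overlook much of a rapid digest.

Contacts between chromosomes are your overlooked peptides. Each is rare, but their combined pull sets chromosome positions. Your job could satisfy nearly every restraint and still return distorted profiles.

Give interchromosomal contacts their own cutoff of about 0.002, because 0.008 drops too many. Two structures in a thousand sounds negligible, but those contacts are needed. Extend the schedule downward in stages, letting each converge. The support for this number is simulated, so verify the profiles with lamin DamID or FISH that you haven't fitted.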